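Why should paired sister astrocytes stay common in mouse cortex after division has almost ended? From my reading, new pairs become rarer, but pairs also drift apart more slowly, and some probably never part. Counting them greatly exaggerates late proliferation. What I take from this is that when supply and removal slow together, a census can sit still through a large change.

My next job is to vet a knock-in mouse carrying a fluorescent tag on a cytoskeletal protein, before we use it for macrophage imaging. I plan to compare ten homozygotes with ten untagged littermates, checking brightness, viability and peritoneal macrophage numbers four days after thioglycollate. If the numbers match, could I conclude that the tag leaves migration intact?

My lavage is a census too. Recruitment stands where pair formation did, and leaving the cavity stands where separation did. A tag that hampers crawling could reduce both, and I'd approve a reporter that distorts the very movement we want to film. I can't tell whether this tag does so.

So I couldn't conclude that. A late count can look entirely normal despite impaired migration, plausibly through such offsetting. Astrocyte division can be labelled directly, whereas I need to provoke movement over a short window. On day 4, I'll randomize each genotype to 1.25 µg intraperitoneal LPS or PBS and lavage four hours afterwards. If wild-type counts clearly fall, a higher LPS/PBS ratio in tagged mice would suggest poor exit. However that turns out, I'll put 100,000 LPS-naive macrophages over 5 µm pores for 18 hours, comparing basal and MCP-1-stimulated migration separately.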